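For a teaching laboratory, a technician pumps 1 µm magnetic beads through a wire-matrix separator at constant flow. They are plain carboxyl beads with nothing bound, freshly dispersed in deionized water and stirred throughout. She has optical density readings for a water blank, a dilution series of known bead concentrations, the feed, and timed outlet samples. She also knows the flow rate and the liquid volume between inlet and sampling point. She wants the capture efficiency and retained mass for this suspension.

Optical density tracks bead mass as long as particle size stays constant. That condition can fail with RNA-loaded oligo(dT) beads, which can agglomerate to several micrometres within minutes in stirred water. These are bare carboxyl beads, which stay single in water, and the answer is wanted for this same suspension. The ordinary calculation applies.

1. Start with the light lost in a thin layer. If there are n beads per unit volume, each with effective extinction cross-section σ, then dI/I = −nσ dx.

2. Integrate across the path length L to obtain I = I₀ exp(−nσL). The blank-corrected optical density is therefore A = nσL/2.303.

3. Convert number to mass. With mass concentration c and mass per bead m, n = c/m. Thus A = kc, where k = σL/(2.303m). Because the beads remain single, the same k serves for standards, feed and outlet.

4. Subtract the water blank from every reading, and fit A against c for the dilution series. The slope of the linear region is k. Dilute any sample above that region and multiply back by its dilution factor.

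5. Align the times. Liquid takes about V/Q to reach the sampling point, where V is the holdup volume and Q is the flow rate, so subtract that delay from each outlet time.

6. Calculate the escaping fraction, c_out/c_feed = A_out/A_feed. The capture efficiency at each time is E = 1 − A_out/A_feed.

7. Apply a mass balance. Beads enter at Q·c_feed and leave at Q·c_out, so the retained mass is M = Q·c_feed·∫E dt. Evaluate the integral with the trapezoidal rule. Using litres per minute, grams per litre and minutes gives M in grams.

The technician can report E against time, together with M, as the separator's performance for these beads in water at this flow.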